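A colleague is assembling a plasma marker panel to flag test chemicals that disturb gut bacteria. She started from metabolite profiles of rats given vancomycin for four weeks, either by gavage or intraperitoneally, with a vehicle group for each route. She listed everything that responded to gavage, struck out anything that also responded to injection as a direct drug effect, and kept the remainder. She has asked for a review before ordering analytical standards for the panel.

Hold the order, because the filter may have discarded the best markers. Although vancomycin is cleared mainly by the kidneys, repeated intraperitoneal dosing lowers secondary bile acids and hippuric acid in rats, much as gavage does. A shared response can therefore be microbial.

Restore the deleted metabolites. Express each as log10(value / concurrent untreated median), fit treatment and day as fixed effects with animal as a random effect, and contrast each arm with its vehicle. Cluster the t-values of responsive metabolites. If the routes resemble each other and several secondary bile acids fall repeatedly, abandon injection as a systemic baseline.

Then give each marker its own role. Hippuric acid tends to fall across antibiotics and routes, but it also depends on host glycine conjugation and the kidneys, so check renal injury markers. Rising taurine-conjugated primary bile acids indicate gut exposure more selectively, though they may stay flat after injected vancomycin.

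The evidence is limited, and delivery through bile is unproven. Measure fecal drug and community composition in both arms before fixing the panel.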